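A dish of macrophages sits at 37°C in Accutase, an enzyme mixture that frees cells from plastic. Left long enough, the cells stain less brightly for the surface protein CD11b, probably because it too is digested. A brief, cooler treatment preserves the signal.

The yeast export receptor Crm1, isolated in a standard buffer, can appear to carry no ribosome precursors. Another buffer reveals them, although the responsible ingredient is unknown. The common pattern is that getting material ready for measurement can make something real seem absent.

**Practice problem**

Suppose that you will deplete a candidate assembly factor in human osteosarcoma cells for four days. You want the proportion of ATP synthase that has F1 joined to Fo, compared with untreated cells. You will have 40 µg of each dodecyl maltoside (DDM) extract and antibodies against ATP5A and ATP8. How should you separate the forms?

Notice that a breakable association must outlast the analysis. Any that fail on the way will be recorded as never having existed.

| Case | Treatment | Vulnerable item | False reading |
|---|---|---|---|
| Macrophages | Warm digestion | CD11b | Little marker |
| Crm1 | Standard buffer | Bound cargo | No binding |
| ATP synthase | Blue-native gel | Attached F1 | Poor assembly |

Released F1 resembles a true intermediate, so the customary gel could credit your candidate with a role it lacks.

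The fact to learn is that Coomassie G-250 itself can split F1 from Fo. Choose high-resolution clear-native PAGE, which omits it.

- Load 5–10 µg with glycerol and Ponceau S on a 3–12% gel.
- Run at 4°C with 0.05% sodium deoxycholate and 0.02% DDM in the cathode buffer.
- Confirm the 610 kDa holoenzyme with the ATP8 antibody, and report its share of the lane's ATP5A signal.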